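Digestion with trypsin is meant to cut proteins into peptides that a mass spectrometer can identify. When proteins are aggregated on beads, an overnight room-temperature digest identifies fewer than a brief hot one with heat-stable enzyme, possibly because the aggregates otherwise remain closed to attack.

Embryologists meet a similar difficulty when dating gene activity. Staining a whole mouse embryo can miss faint RNA in the dense face that frozen sections reveal, perhaps through poor probe entry, so the gene seems to start late. Each method risks presenting the accessible portion as the whole.

**Worked case**

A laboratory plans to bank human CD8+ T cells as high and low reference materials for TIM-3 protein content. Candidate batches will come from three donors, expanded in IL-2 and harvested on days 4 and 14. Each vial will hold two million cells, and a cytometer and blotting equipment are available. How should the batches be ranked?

Content includes material enclosed within a structure, and a reagent that cannot enter will shortchange whichever sample encloses most. The plasma membrane here takes the place of the aggregate or the facial tissue, and antibody that of the enzyme or probe. Late effectors retain much of their TIM-3 internally, so staining them intact could put the "low" label on the richest batch.

Surface TIM-3 can decline from day 4 to day 14 even as total protein increases, and each batch therefore needs both measurements. Two aliquots are stained with saturating antibody for 30 minutes on ice, washed, fixed in 2% paraformaldehyde for 15 minutes and permeabilised. After serum blocking, one receives the same conjugate again and the other buffer. Opening cells increases nonspecific binding, so the second stain is titrated against unstimulated Jurkat cells. Rank the batches by background-subtracted total signal, verify the order by whole-cell immunoblot, and record surface values separately.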